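To learn whether a protein needs its export motif for secretion, researchers replace the motif with acidic residues. In cell-free translation, this can also prevent sugar attachment at an intact site alongside, possibly because the attaching enzyme recognises it less well. Any defect now has two candidate causes.

In general, a targeted change reveals its target's importance only if the other relevant functions survive.

Exercise.

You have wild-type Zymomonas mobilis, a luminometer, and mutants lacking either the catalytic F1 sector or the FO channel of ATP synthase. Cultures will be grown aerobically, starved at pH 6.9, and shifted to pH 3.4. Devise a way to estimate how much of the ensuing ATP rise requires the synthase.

Solution. A deletion corresponds to the altered motif, and ordinary fermentative ATP production to the sugar attachment that ought to survive. If it doesn't, the mutant understates the background and the synthase looks too important.

Which deletion suffers cannot be deduced. As it happens, starved cells lacking F1 are flat after acid but also weak on glucose. Those lacking FO are normal on glucose and keep a modest acid response. The reasons are unknown.

Use all three strains, therefore, and treat portions of every starved batch with acid, mock solution or 5 mM glucose. Correct each ATP change for its mock. Once a mutant has matched wild type on glucose, subtract its acid response for a provisional estimate, and list its residual rise as unexplained.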